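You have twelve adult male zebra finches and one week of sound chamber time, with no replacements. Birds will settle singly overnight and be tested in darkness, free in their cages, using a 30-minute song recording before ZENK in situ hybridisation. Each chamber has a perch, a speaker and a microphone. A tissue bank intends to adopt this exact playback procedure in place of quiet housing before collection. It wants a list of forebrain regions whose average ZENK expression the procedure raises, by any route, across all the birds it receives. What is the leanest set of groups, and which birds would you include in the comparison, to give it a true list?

The sections will record ZENK message in each region at death, without revealing what induced it. A bird hearing song may also call, sing, hop or become alert, and each response can recruit forebrain tissue. Darkness makes singing and movement less likely without abolishing them. A group mean could therefore combine auditory induction in most birds with motor induction in a few.

That would matter for a claim about hearing, but the bank asks what the procedure raises by any route. If playback provokes singing and singing raises ZENK in the song nuclei, that increase will be present in its tissue. Excluding vocal birds would remove part of the true effect and describe a selected population. Likewise, controls that sing spontaneously belong in the baseline. The microphone supplies no grounds for exclusion, and its inability to capture silent movement does no harm.

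The comparator must represent what is being replaced. Silent controls given every other feature of the new procedure would isolate the sound, but would cancel any effect of chamber settling or darkness that the bank's present routine lacks. Its actual quiet housing is therefore the right baseline. Noise controls or restrained birds would address mechanism while draining the only comparison needed.

Six birds per group should reveal strong induction, such as that expected in the caudomedial auditory forebrain. Increases driven by occasional responders may be missed, and extra sections cannot substitute for extra birds. Screening many regions also creates opportunities for false entries, which the analysis must allow for.

Randomise six birds to the exact playback procedure and six to the bank's quiet housing, and include all twelve regardless of behaviour. Balance collection times and hybridisation batches across groups. List regions whose mean is higher, using one value per bird and correcting for multiple comparisons. I am confident this measures the right effect, although weak increases may go unlisted.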